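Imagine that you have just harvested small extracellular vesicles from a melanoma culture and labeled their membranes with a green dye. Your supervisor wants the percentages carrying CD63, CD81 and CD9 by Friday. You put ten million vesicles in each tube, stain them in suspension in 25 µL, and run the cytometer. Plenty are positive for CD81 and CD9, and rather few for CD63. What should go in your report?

Most of us would double the CD63 antibody, see no improvement, and declare saturation. But that tests only one volume. At the same concentration and vesicle number, a 25 µL reaction can show roughly a quarter of the CD63 positives seen in 100 µL, while CD81 and CD9 do not budge. Nobody is sure why. Glycosylation may hinder access, but a bigger reaction also dilutes the vesicles and provides more antibody for each.

So begin CD63 again at 10 µg/mL in 100 µL, mixing for 45 minutes at room temperature in the dark. Then challenge every antibody in three ways. Try 2.5 to 20 µg/mL, try 2.5 to 10 million vesicles, and try both volumes, with isotypes at each dose and free antibody filtered out. Watch the percentage, because brightness can stay level while it moves. Report from the cheapest condition that more antibody, more volume and fewer vesicles cannot improve.

The evidence here is narrow, so check your own antibodies, and remember that even 100 µL is not proven to label everything.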